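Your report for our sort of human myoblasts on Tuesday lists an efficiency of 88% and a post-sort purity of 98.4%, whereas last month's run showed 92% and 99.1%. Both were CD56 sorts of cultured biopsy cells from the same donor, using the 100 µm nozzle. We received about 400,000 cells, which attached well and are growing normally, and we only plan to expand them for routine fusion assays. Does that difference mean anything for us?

No, that difference means nothing for your experiments. Both runs were good sorts, and changes of this size are ordinary variation from one day to the next.

Efficiency describes how many of the target cells the sorter identified were actually collected. The instrument discards a droplet when an unwanted cell is too close to the one you want, so the figure moves with cell concentration, event rate and clumping. Going from 92% to 88% just means that slightly more cells were passed over. It says nothing about the health of the ones you received.

Purity comes from rerunning a small sample of the sorted cells. The gap between 99.1% and 98.4% amounts to seven events in a thousand, which counting noise, a little debris or a few cells slipping just outside the CD56 gate can easily account for. Either figure is ample for fusion assays, and 400,000 cells that attach and grow normally are a good start.

Go ahead and expand them as planned. As with any primary myoblast culture, split them before they exceed about 70% confluence so they don't begin differentiating, freeze several vials early, and compare fusion at similar passage numbers. Fibroblasts can gradually gain ground after any sort, so if fusion falls off at later passages, a quick CD56 or desmin stain will tell you whether to thaw an earlier vial. There is no need to repeat Tuesday's sort.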